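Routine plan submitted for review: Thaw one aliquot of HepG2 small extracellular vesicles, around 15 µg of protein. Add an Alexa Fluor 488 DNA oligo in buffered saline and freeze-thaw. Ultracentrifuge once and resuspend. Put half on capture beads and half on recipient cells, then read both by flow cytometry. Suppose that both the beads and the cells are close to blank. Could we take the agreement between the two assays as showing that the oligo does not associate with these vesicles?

The agreement would not show that, because both assays sample the same pellet. Near-blank beads are the expected outcome when this little HepG2 material is ultracentrifuged after loading. The spin removes nearly all of the vesicle-associated oligo signal, so the plan cannot distinguish an oligo that never associated from one that was lost during cleanup.

I recommend two changes. For association, load enough for two 15 µg portions and spin just one. Capture both on beads, include oligo alone, and stain for CD63. Dilute the portions equally until CD63 intensity follows vesicle amount. A drop in both channels indicates lost or poorly captured vesicles, while a drop in oligo alone indicates leaking or loosely held cargo.

For uptake, which is the more important change, omit the spin. Add all of a loading reaction to the cells, and give other wells free oligo at an equal final concentration. Wash, fix and compare them after 4 or 8 hours, bearing in mind that any advantage may be small. Proceed with this revised design.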